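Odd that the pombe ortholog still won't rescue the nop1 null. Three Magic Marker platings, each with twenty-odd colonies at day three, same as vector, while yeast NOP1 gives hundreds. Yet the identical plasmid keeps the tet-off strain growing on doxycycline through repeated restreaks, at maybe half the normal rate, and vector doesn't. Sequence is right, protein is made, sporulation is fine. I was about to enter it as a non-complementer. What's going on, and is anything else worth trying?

Don't enter it as a non-complementer yet. Most likely it rescues partially, which Magic Marker plating can miss even when NOP1 works. Day three is also too early: at half the normal rate, colonies need about six days, plus any germination delay. Your twenty-odd colonies are probably ordinary selection escapees. Alternatively, the ortholog may support vegetative growth but not spore outgrowth, or it may need the residual Nop1 that leaks through tet repression.

1. Plating doesn't miss rescue in every setup, so check by dissecting about twenty tetrads on YPD, with vector and NOP1 controls, and allow a week. Recurring small or third spores count as rescue if they resist G418 and depend on the plasmid (for URA3, Ura+ and 5-FOA-sensitive). Trust a negative only if NOP1 rescues and about fifteen wild-type spores received the ortholog plasmid.
2. Meanwhile, reincubate the plates, or replate alongside vector, for seven to ten days, bagged against drying. Pick the small, late colonies and check by PCR that NOP1 is absent.
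3. If null spores stall, do a plasmid shuffle, since it removes both germination and leakiness. Recover a haploid null carrying NOP1 on a URA3 plasmid, introduce the ortholog with another marker, and spot on 1 g/L 5-FOA beside vector and NOP1 controls. Allow a week at 25 and 30 °C, and confirm that survivors have lost NOP1. Rescue only here indicates an outgrowth defect.

If a verified null grows, record partial complementation and name the assay. If the shuffle fails, try a stronger promoter or 2-micron vector before settling on "rescues depletion but not deletion."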